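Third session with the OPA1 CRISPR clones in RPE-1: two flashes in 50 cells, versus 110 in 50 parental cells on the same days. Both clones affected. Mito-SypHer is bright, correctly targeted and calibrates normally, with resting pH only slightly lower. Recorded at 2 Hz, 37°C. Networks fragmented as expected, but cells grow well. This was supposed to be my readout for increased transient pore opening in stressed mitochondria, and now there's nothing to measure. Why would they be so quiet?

They are most likely quiet only in the pH channel. A SypHer flash is a matrix alkalinisation in response to a brief depolarisation, and without OPA1 that response can almost vanish while depolarisations continue normally. With two clones, a working sensor and good same-day controls, I'd treat yours as a real phenotype, but this uncoupling may not hold everywhere, so check it in your RPE-1 cells.

Record SypHer together with 10 to 20 nM TMRM, confirming that both clones load enough dye to reveal events. Detect abrupt, reversible drops in TMRM alone, then look for a SypHer rise with the same location and onset. Report both depolarisations per cell per minute and the fraction with a flash, which should be around 90% or higher in parentals. Depolarisations without flashes would mean the pH response is lost, while neither event in polarised mitochondria would point to loss of the trigger.

Two other things could contribute. Disordered cristae or mtDNA loss may leave too little respiratory reserve to generate a flash, even in cells growing well on glucose, so measure basal and maximal oxygen consumption. Events in tiny fragments are also easier to miss, so recheck a few movies using traces from individual mitochondria.

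Re-expressing OPA1 should restore flashes at least partly, but keep expression modest because excess also fragments the network. MFN1/2 knockdown would control for fragmentation, though flashes should persist because they don't require fusion.

Neither flashes nor depolarisations necessarily reflect permeability transition pore opening, so your result doesn't tell you whether it has gone up or down. For your original question, pair depolarisation frequency with calcein and cobalt quenching. Load about 1 µM calcein AM with 1 to 2 mM cobalt chloride for 15 to 30 minutes, wash, and follow mitochondrial signal loss. Use cells without SypHer, since the spectra overlap. Include ionomycin as a positive control, and attribute to the pore only the loss blocked by 1 µM cyclosporin A or, more specifically, cyclophilin D knockdown. If that proves noisy, calcium retention capacity in permeabilised cells is a robust fallback, although it measures susceptibility to sustained opening rather than transient events.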